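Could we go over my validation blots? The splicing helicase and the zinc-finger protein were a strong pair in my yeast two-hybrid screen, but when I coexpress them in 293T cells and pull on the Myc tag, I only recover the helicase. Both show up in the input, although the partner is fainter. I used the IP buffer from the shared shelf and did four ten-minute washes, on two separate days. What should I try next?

Try a known mild buffer and much shorter washes first. Forty minutes of washing can strip a pair that scores well in yeast, and the shared buffer may contain harsh detergents or EDTA, which can destabilise zinc fingers.

Make fresh 50 mM Tris pH 7.5, 150 mM NaCl, 0.2% NP-40, 10% glycerol, 1.5 mM magnesium chloride and 10 µM zinc chloride, with EDTA-free protease inhibitors. Bind about 1 mg of lysate for two hours at 4 °C, then wash three times for a minute each. Run the old protocol alongside, include cells expressing the partner alone, and save the unbound fractions and washes.

The next suspect is too little soluble partner. Blot the lysis pellet, and if it's there, extract with 300 mM salt and Benzonase, then dilute to 150 mM. Keep a sample without nuclease, in case RNA supports the interaction. If expression is simply low, use two to three times more partner plasmid and load most of the eluate beside 1% input.

The Myc tag or antibody could also obstruct binding, so pull on the partner or move the tag. If your screen hit was a fragment, test that too, because the full-length protein may hide the site.

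Should those fail, crosslink cells with 1 mM DSP for 30 minutes before lysis, since splicing helicases often bind their partners only briefly. If yours is a DEAD-box protein, also try the native IP with ATP or AMP-PNP throughout, as the partner may prefer the nucleotide-bound form.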